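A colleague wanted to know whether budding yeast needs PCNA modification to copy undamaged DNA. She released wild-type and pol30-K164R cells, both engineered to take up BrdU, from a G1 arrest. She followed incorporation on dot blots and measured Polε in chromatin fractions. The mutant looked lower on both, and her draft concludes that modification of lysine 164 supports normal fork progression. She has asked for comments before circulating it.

Add ligase deletions before crediting either defect to modification. In fission yeast, K164R slows bulk replication, but removing the ubiquitin ligase Rad18 barely does. The allele also lowers bound Polε, which removing Rad18 or the SUMO ligase Pli1 does not detectably do. The substitution probably weakens PCNA itself. For now, her draft can say only that the allele impairs replication and may be partly defective.

Results differ among labs, and SUMO is the main PCNA modification in undamaged budding yeast S phase, so she needs her own controls.

1. Compare wild type, rad18Δ, K164R and rad18Δ K164R. Add siz1Δ to test SUMOylation at this site.
2. Score entry into S phase apart from progression. Assign a defect to ubiquitylation only when rad18Δ and K164R share it and the double is no worse. Treat defects unique to K164R as allele effects, although single deletions cannot exclude redundant or other modifications.
3. Use rad18Δ for a synchronous BrdU time course. Calculate global progress, G, as each dot-blot signal divided by the signal after replication finishes.
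4. Sequence BrdU immunoprecipitates. In bins of about 300 bp, divide depth-normalised counts by unreplicated input, multiply by G, and divide by the bin's fully replicated enrichment.
5. Fit each bin against G with a cumulative normal curve, and compare strains at G = 0.25, 0.5 and 0.75. Check origin usage in hydroxyurea.
6. Measure chromatin-bound PCNA in late S phase and assay gaps with S1 nuclease. Check ubiquitylation in denaturing extracts, since native extracts lose it.

These steps can reveal what her blots would miss. Fission yeast lacking Rad18 has delayed late regions, less loaded PCNA and more single-stranded gaps. Finding the same would support, without proving, the model that ubiquitylation retains PCNA so that Polδ can finish Okazaki fragments.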